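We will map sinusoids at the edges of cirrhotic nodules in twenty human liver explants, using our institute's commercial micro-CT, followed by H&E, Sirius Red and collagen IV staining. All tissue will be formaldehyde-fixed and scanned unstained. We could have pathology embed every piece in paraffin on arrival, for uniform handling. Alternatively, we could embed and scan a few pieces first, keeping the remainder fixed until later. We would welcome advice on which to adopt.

The options differ in how early you commit to the medium surrounding your target. Wherever medium and target are close in density, fine edges become faint, and a modest X-ray source may not recover them. This is probably what makes wax-infiltrated liver troublesome. With everything embedded, you might hold twenty sets of good histology blocks whose scans make nodule margins look falsely short of sinusoids.

I favour the second option. Paraffin yields cellular detail in some laboratories and little in others, so use the early pieces to find out where yours stands. Specify narrow cores, long scans, drift correction and phase retrieval. The criterion should be that sinusoids can be followed through successive slices and agree with stained sections from the same core.

Add freeze-drying as the fallback. Reserved tissue would be acidified with acetic acid, washed in PBS and ultrapure water, taken through ethanol, snap-frozen, lyophilised and scanned dry. This can show both sinusoids and septa clearly, and all three of your stains can work after rehydration and paraffin embedding. The evidence is slim and mainly qualitative, so include an adjacent conventional control. Allow for shrinkage to roughly 30% by volume, or two-thirds by length, with architecture largely preserved, and commit to measuring every piece before and after drying.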